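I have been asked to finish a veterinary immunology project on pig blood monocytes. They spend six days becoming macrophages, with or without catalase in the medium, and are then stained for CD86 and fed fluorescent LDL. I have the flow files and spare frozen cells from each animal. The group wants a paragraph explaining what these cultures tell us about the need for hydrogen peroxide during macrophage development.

Above all, I need to measure oxidants inside the cells and see whether suppressing them undoes whatever catalase does. I can't assume that cleaner medium means less oxidant inside, because six days gives cells time to change their production. Human monocyte-derived dendritic cells can end up with an intracellular signal roughly half again as high. Pig macrophages may differ, so I have to establish the direction myself.

1. I'll confirm scavenging by assaying supernatants with Amplex UltraRed and peroxidase.

2. I'll stain cells from those wells with CellROX. For each pig, I'll divide treated by untreated median fluorescence, after subtracting each arm's own unstained background. I want a day-one sample too, since LDL uptake can shift that early. Brighter cells alongside lower medium peroxide would not mean the enzyme failed.

3. The deciding experiment crosses catalase or no catalase with vehicle, the NADPH oxidase inhibitor DPI, or the mitochondrial antioxidant MitoQ. I'll titrate from 10 µM DPI and 20 nM MitoQ, looking for a lower signal with intact viability. If they reverse catalase's effect, increased intracellular oxidants are implicated. If they copy or deepen it, oxidant loss fits better.

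4. If LDL uptake rises, I'll block it and repeat CellROX, since a fall would suggest feedback. Antibodies against LRP1 or the LDL receptor must recognize the pig proteins. I'll titrate them in both arms, because 10–15 µg/mL can depress CD80/CD86 in human control cells.

5. For specificity, I'll try glutathione peroxidase, include inactivated catalase and test the stock for endotoxin.

My paragraph will refer only to an "intracellular oxidant signal". CellROX doesn't single out H₂O₂, and DPI also acts on mitochondrial flavoproteins, so I can name neither the species nor its source. Even if the signal rises, compensation for escaping peroxide will still be a hypothesis.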